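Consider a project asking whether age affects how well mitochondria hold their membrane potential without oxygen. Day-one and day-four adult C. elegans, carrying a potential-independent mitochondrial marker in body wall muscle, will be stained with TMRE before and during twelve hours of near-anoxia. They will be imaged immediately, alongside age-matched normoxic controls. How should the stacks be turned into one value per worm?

Any such value assumes that the stained material is comparable before and after treatment. When an insult builds new structures that also hold the stain, intensity reflects their abundance as well as the property under study. Outlining the right organelle does not help if they lie inside it.

Hypoxic worm muscle presents this difficulty. Protein aggregates form in its mitochondria well before the cells die, and TMRE marks them as puncta. The basis of the staining is unknown. Including them is expected to overstate potential, so an age group with more aggregates could be judged more resilient.

The puncta must therefore be left out of the intensity measurement and tallied separately. Collect unsaturated stacks, for which ten slices with a 63× objective can suffice, and subtract background measured in matched unstained worms. Use the marker to outline mitochondria in each in-focus slice. Tune spot size, roundness and local contrast against blinded manual annotations, then lock the settings. Expand each detected spot by roughly one resolution width and delete it from the outline.

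Because polarized fragments can resemble aggregates, test this detector in an aggregate reporter strain. The value for each worm is the median of the surviving pixels, normalized to same-day controls of its age and reported beside its puncta count and excluded area fraction.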